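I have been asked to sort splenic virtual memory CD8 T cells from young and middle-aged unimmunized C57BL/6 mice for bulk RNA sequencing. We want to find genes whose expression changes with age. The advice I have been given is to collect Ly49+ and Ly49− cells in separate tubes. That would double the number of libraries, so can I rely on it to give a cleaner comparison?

Yes, it separates two populations that the usual sort would blend. In these spleens the Ly49+ fraction is enriched for Helios and follows its own course with age. In a pooled library, a shift in proportions could look like gene regulation. Separate tubes remove that particular ambiguity, whether the Ly49+ cells prove to be a regulatory lineage or a self-reactive virtual memory state.

I need a free sorter channel for clone 14B11, which recognizes Ly49C/F/I/H. My hierarchy will run from live singlet CD8 T cells to CD44hi CD122hi CD49dlo cells, and then to Ly49. I will fix a spare aliquot and look for Helios enrichment, which confirms the phenotype without showing that the cells suppress anything.

Findings vary from lab to lab, so before booking the sorter I will stain a few mice of each age, record their Ly49+ shares, and compare frequencies with those cells in and out. If the fraction is tiny at both ages and changes nothing, one tube will do. If it is sizable, even at equal shares, or alters the comparison, I will sort two tubes per mouse and report counts for both fractions and the total.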